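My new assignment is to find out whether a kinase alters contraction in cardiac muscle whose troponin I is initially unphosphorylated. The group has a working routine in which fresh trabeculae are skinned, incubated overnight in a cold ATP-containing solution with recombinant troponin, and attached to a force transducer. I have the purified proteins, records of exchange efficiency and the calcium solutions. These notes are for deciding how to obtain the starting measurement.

Most people would first swap in the recombinant protein and call the next morning's curve the baseline. I can see two reasons that falls short. Replacing a fraction f of troponin that started at phosphorylation P still leaves (1 − f) × P. On top of that, kinases lingering in fresh tissue probably modify the newcomer, even at 4 °C with no cAMP supplied. I could begin at almost one phosphate per molecule and miss a real effect.

Could I block those kinases? The native phosphate would stay. Could I strip the tissue beforehand? They would still have all night to work. So dephosphorylation has to come last.

My rigor buffer will contain, in mM, 153 potassium propionate, 25 imidazole, 10 EGTA, 1.5 MgCl₂ and 1 DTT. With exchange complete and the trabecula mounted, I rinse three times in it to get rid of ATP. I then rinse three times in a batch made with 1 mM MnCl₂ and without EGTA, keeping manganese available for catalysis. Into that goes lambda phosphatase, at 3,000 units/mL, for sixty minutes at room temperature. Three relaxing-solution baths of ten minutes each follow. I set sarcomere length, measure at once, and only then add my kinase, judging its effect against that same preparation.

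For verification, I will blot fresh, exchanged and stripped muscles on Phos-tag gels, with a control held equally long without kinase. I want (1P + 2 × 2P)/(0P + 1P + 2P), calculated from band intensities, to be less than 0.1. I also need an independent measure of f, such as the mobility difference between human and rat troponin T, and separate standards if I mix species.

Support for this comes from limited work in fresh rat tissue, so my blots decide. If exchange alone leaves little phosphate, I can drop the treatment. I must also drop it if the project needs native phosphorylation on other proteins, because this enzyme strips them as well.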